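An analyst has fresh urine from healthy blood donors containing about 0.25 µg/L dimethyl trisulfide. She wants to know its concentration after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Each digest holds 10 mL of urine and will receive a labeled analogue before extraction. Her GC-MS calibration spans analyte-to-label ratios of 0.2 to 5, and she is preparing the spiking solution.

Urine of concentration C and volume V initially holds CV of analyte. Treatment multiplies this by R, so a spike S gives the ratio CVR/S. Centering that ratio at one requires S = CVR.

The absence of a conjugation site suggests R = 1, but treatment releases or forms this compound from unidentified precursors, making R roughly 16. A 2.5 ng spike would thus leave the ratio far above five. She needs 0.25 × 10 × 16 = 40 ng. Because R is only loosely established, she should refine S on several individual digests.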